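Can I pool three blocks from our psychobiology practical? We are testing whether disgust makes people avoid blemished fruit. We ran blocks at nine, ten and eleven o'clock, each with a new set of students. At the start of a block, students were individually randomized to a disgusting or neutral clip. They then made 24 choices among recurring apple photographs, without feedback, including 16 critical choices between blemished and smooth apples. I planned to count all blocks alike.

Pooling is fine here. Dilution arises when the same people go through successive inductions and blocks: their mood ratings may keep responding while the effect on their choices shrinks, which is a reason to schedule critical trials first. Each of your blocks used new students, so every choice already comes from a short block following that person's first induction. Fit your usual mixed-effects logistic regression to all the critical choices, with mood group and session time as predictors and a random intercept for student, and report the group effect.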